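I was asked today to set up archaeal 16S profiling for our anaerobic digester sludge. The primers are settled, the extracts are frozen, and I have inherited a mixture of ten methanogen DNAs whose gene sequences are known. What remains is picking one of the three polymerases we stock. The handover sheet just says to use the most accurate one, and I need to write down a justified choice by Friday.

Mixed-template amplicons carry two separate artefacts, miscopied bases and chimeras, and an enzyme that is good on one can be poor on the other. Denoising will remove most miscopying, but my chimera caller will miss many hybrids. So the fidelity ratings can't decide this.

I'll sequence the methanogen mixture with each enzyme at our planned cycle number and enumerate its possible two-parent chimeras. Reads at least three bases nearer a chimera than any true sequence count as chimeric. I'll favour the lowest chimeric percentage that comes with usable yield and acceptable denoised errors.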